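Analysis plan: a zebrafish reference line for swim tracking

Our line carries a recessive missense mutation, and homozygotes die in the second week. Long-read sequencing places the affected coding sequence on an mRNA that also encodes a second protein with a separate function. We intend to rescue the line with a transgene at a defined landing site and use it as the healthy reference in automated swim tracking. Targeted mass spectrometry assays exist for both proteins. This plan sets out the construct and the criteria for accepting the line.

The reference construct will contain both coding sequences, unaltered and with their natural spacing. This is the decision on which the baseline chiefly depends. Supplying only the mutated gene assumes that the second protein is still made normally, yet a substitution can disturb the stability or translation of the whole message. Fish short of that protein might survive and swim poorly, making impaired experimental fish look normal by comparison. Survival alone will therefore not qualify the line.

Work will proceed in this order.

1. We will drive the construct with a promoter that has already supported rescue, or validate one if none exists. A single-gene construct will be made for diagnosis.
2. At five days, before mutants die, we will collect independent pools of genotyped wild-type, mutant, single-gene rescued and two-gene rescued larvae.
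3. For each pool, we will divide the second protein's peptide signal by that of a stable reference protein, then divide by the mean of the same ratio in wild type. Values that are low in mutants, stay low after single-gene rescue and approach 1 after two-gene rescue will indicate that the allele reduces both products.
4. We will score every larva for malformations, including any linked to loss of the second protein, before removing those unsuitable for tracking. Distance swum and bout frequency will then be compared with wild type of matching background.
5. We will assess excess dosage in wild-type fish with zero, one and two copies, using controls that carry the same landing site.

The line will be accepted if protein abundance, morphology and swimming fall within margins set beforehand, and the chosen copy number causes no detectable harm.

The rationale comes from limited evidence in flies and may not apply to this allele. Should step 3 demonstrate normal amounts of the second protein in mutants, the single-gene line will also be eligible.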